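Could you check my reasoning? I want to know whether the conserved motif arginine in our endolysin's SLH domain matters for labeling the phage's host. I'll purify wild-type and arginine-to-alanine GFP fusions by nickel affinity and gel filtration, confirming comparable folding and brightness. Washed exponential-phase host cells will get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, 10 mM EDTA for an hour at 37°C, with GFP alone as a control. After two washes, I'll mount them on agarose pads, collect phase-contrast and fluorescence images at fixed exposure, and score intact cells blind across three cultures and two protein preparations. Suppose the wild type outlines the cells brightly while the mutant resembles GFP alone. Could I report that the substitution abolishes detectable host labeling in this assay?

A dark mutant could reflect either weaker binding or an unfair comparison, so I started with the probe supply. At 0.16 µM, you have roughly 100 trillion molecules per milliliter. Assuming around a hundred million cells per milliliter, that is about a million probes per cell, which is ample for imaging. A denser suspension might deplete the probe, but depletion requires binding and would not explain a mutant that resembles GFP alone beside a bright wild type.

Timing matters more during washing than during labeling. With a rough association rate of 100,000 per molar per second, binding would approach equilibrium within minutes, well inside your hour. However, a weakened mutant that dissociates in seconds would disappear during two washes, while the wild type might stay bound. The result therefore cannot distinguish complete loss of binding from a substantial drop in affinity. That would undermine a claim that the arginine is essential for any binding, but your claim concerns only detectable labeling under these conditions.

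The buffer also deserves thought, because an hour in Tris and 10 mM EDTA at 37°C can strip divalent cations, disturb surface layers and encourage autolysis. If the fusions retain the catalytic domain, they could also damage the wall. However, both probes meet identically treated cells, you score only intact ones, and bright wild-type outlines would show that the ligand survives and is accessible. SLH recognition of wall polymers generally relies on direct contacts with basic residues, so metal removal is unlikely to create the difference. Misfolding, aggregation and dim GFP are reasonably covered by gel filtration and your folding and brightness checks.

I would go ahead as planned. If you see that pattern, you can report that the substitution abolishes detectable host labeling in this assay. I am quite confident that the risk of misleading readers is low, because your wording already allows for weak binding that does not survive washing.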